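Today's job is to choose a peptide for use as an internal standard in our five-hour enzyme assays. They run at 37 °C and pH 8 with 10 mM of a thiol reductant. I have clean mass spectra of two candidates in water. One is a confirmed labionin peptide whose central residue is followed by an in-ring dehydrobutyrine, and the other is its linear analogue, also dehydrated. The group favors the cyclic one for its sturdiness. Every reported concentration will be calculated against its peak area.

I must test both candidates for thiol addition over the full assay time before choosing. The cyclic one is actually the likelier to disappear. Labionin can make the adjoining dehydrobutyrine far more reactive, probably by straining it, and the bulky quaternary carbon is no guarantee of shelter. If three quarters of my standard became adduct, concentrations calculated against its nominal amount would come out four times too high.

I will set up each at 10 µM in 20 mM Tris, pH 8.0, with 10 mM β-mercaptoethanol at 37 °C, and inject after one and five hours. From the +78.01 Da peak I get f = adduct/(adduct + unreacted), provided the responses are similar. If k = −ln(1 − f)/t holds steady, the surviving fraction is exp(−kt). The precedent is only one scaffold, so I need my own rate, and I will repeat the check in our actual buffer.

Heavy loss would give me no reason to blame the cyclization or order a fresh batch. I would choose the linear analogue, provided its signal stays stable.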